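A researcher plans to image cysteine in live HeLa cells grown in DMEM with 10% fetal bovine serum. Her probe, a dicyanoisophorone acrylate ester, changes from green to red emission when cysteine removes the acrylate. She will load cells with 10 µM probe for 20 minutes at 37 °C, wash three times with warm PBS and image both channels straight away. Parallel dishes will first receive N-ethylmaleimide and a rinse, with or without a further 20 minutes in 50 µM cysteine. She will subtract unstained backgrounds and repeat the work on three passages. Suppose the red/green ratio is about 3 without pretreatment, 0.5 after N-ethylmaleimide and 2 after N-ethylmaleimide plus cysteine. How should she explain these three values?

Cysteine adds to the probe's acrylate and then cyclises, releasing the red-emitting dye. The red/green ratio therefore rises with the fraction of probe converted. N-ethylmaleimide alkylates free thiols, making cysteine unavailable for this reaction.

Because the probe is an electrophile, one might ask whether the images reflect injured cells. However, 10 µM for 20 minutes is a mild exposure for cells containing millimolar thiols, and immediate imaging leaves little time for toxicity to develop. Every stained dish also receives the same dose, so probe toxicity would not explain a sixfold fall that is largely reversed by adding cysteine.

The ratio of 3 reflects conversion by the cells' endogenous thiols, with cysteine the favoured reactant. The ratio of 0.5 is the baseline after those thiols are blocked, when most of the probe stays green. The ratio of 2 shows that supplied cysteine enters the cells and restores much of the conversion, with partial recovery reasonable after such a short replenishment. Together, the values show that the probe responds to intracellular cysteine.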